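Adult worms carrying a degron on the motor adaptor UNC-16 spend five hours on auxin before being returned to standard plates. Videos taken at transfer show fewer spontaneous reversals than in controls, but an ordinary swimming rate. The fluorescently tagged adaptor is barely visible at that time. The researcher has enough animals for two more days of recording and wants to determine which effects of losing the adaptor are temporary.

Start with how a behavioural score arises. Auxin is added at time zero, and protein becomes insufficient at time L. A behaviour continues for a further delay D, perhaps using cargo already delivered, although that explanation is untested. Its observed onset is T = L + D. Each behaviour and life stage has its own D, which cannot be inferred from how strenuous the movement is.

Auxin is withdrawn at time P, but protein remains insufficient for another R hours, possibly days. Depletion thus lasts P + R − L. A defect is visible at transfer if T ≤ P, and it can first emerge afterwards if

P < T < P + R.

Treating transfer as the low point ignores this interval. Reversals could recover on a partial supply of UNC-16 while swimming, if it needs more, begins to fail. The procedure follows from these terms.

1. Measure T for both behaviours first, since the prediction rests on it. Expose adults continuously for about 1 to 24 hours, scheduling starts to give equal ages at recording.
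2. Set each T against P, here five hours. Where T is larger, a normal score at transfer is expected.
3. Estimate R by imaging after each pulse length. Because R tends to grow with P, choose the smallest P that yields the defect under study.
4. Flag every behaviour whose T falls between P and P + R.
5. Record all behaviours at P, P + 24 and P + 48 hours with age-matched controls. Normal throughout means unaffected, improving means recovering, staying low means persistently impaired, and falling later means delayed in onset.
6. Test the assumption that depletion starts with auxin by comparing untreated tagged animals with and without TIR1. A deficit may signal sensitivity to chronic partial loss.

Until protein is fully restored, a lasting defect does not establish irreversibility. Neuronal TIR1 can help locate the requirement. The model is approximate, so remeasure its terms for each target, dose and TIR1 variant. When R is short, or the readout directly follows protein activity, late decline becomes unlikely.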